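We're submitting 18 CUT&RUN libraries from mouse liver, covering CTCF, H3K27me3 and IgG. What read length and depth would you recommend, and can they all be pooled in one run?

I'd ask for paired-end 50 bp reads and pool all 18 in one run. Paired ends matter because they give you fragment sizes, which help separate direct CTCF footprints from neighbouring nucleosomes. Paired-end 150 is fine if it's cheaper, as it often is on a shared lane, but you'll need to trim adapters because many inserts will be shorter than the reads.

Aim for about 10 million read pairs per CTCF library, 15 to 20 million for H3K27me3 because its domains are broad, and 5 to 10 million for IgG. With six of each, that comes to 180 to 240 million pairs, so a run or lane yielding 300 to 400 million leaves room for duplicates and uneven pooling. About half those depths will usually do for simply locating strong peaks and domains, but keep the full amount for comparing conditions.

Check that every library has a distinct index, ideally a unique dual index. Calculate molarity from qPCR, or from Qubit and the TapeStation size, then pool CTCF, H3K27me3 and IgG at roughly 2:3:1 per library. IgG often yields very little, which is expected, so add what you can without diluting the whole pool to match it.

Before pooling, look for adapter dimers at about 120 to 150 bp, since they cluster efficiently and waste reads. If they exceed a few percent, repeat the bead cleanup at about 1.0 to 1.1x. Avoid harsher selection, and tell the facility not to size-select, because short CTCF inserts make library molecules only slightly larger than the dimers.

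Have them keep the leftover pool. If a sample comes back shallow with low duplication, you can top it up, whereas high duplication means more sequencing will add little.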